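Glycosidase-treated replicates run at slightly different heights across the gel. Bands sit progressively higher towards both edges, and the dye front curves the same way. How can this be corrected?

Run the gel more slowly and keep it cooler. This pattern is smiling, usually caused by the centre getting warmer and running faster than the edges. Since the dye front curves too, the height differences come from the run, and you can reuse your remaining digests.

These are the causes to address, likeliest first:

1. The gel is overheating. For a Tris-glycine minigel, use 70 to 80 V through the stack, then about 100 V. Fill the outer tank to its maximum mark with cool buffer so it draws heat from the plates. If it still warms up, add an ice pack and stir, or run in the cold room.
2. The buffer is wrong or leaking. Overly concentrated buffer draws more current and generates more heat, so make fresh 1× without adjusting the pH. Fill the inner chamber first and watch for five minutes, reseating the gel if the level falls.
3. The edge lanes are running differently. Leave the outermost lanes free of samples and load all spare wells with an equal volume of 1× sample buffer. Give undigested controls the same reaction buffer and detergent as the digests.
4. The gel has polymerised unevenly. If you cast your own, use fresh APS, overlay the resolving gel evenly and allow 30 to 45 minutes for it to set.

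The quickest check is to load one pooled digest or prestained ladder across a gel and run it with fresh buffer at the lower voltage. Straight bands mean you have fixed it. Unusually high starting current for that voltage points to the buffer, while curvature in a cool run points to the gel or assembly. In that case, try a precast gel, then another tank.

For the real comparison, put each digest beside its untreated control in the central lanes, with a ladder on either side, so any remaining curvature cannot be mistaken for a glycan shift.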